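Can a solvent make a substance seem scarcer than it is? Blood extracts are often shaken with dichloromethane before an enzyme assay for oxidised glutathione. They can then read about half their true value against untreated standards, probably because dissolved solvent slows the enzyme. Whatever enters a measurement with the target can weaken its response.

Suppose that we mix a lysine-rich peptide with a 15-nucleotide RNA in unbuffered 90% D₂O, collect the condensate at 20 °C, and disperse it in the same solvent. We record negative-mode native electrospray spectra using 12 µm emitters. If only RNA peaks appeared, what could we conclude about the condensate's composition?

Here too, a liquid from the preparation reaches the detection step, where it could make something abundant look rare.

| Part | Blood assay | Condensate |
|---|---|---|
| Target | Oxidised glutathione | Peptide |
| Companion | Dichloromethane | D₂O |
| Vulnerable step | Enzyme reaction | Electrospray |
| False inference | Little target | No peptide |

We could conclude only that RNA is present. Although the mechanisms differ, D₂O can nearly erase negative-mode peptide signals while sparing RNA, probably because sodium adducts divide the peptide among many peaks.

Prepare the mixture in H₂O as well, keeping concentration and emitter size constant, and record both polarities. A much greater loss in negative mode, with more adducts, points to the solvent. To recover some signal in D₂O, use roughly 1 µm emitters or add ammonium acetate.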